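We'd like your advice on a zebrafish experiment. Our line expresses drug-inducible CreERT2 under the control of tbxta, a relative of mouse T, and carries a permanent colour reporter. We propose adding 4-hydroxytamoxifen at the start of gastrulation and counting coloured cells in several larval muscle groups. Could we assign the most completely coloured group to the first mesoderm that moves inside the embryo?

That ranking could come out reversed. In T-CreERT2; Ai14 mice, early tamoxifen marks most late-derived atrial muscle but only about a third of early-derived ventricular muscle. Whether your fish and drug behave similarly is unsettled. If they do, your best-coloured group could be a late one.

Run your planned treatment beside vehicle, then measure coverage in muscles already known to arise early and late. Fix any vehicle labelling first. If only early muscle is coloured, keep your protocol. Otherwise, first try treating separate batches progressively later, and order the muscles by which loses colour soonest.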